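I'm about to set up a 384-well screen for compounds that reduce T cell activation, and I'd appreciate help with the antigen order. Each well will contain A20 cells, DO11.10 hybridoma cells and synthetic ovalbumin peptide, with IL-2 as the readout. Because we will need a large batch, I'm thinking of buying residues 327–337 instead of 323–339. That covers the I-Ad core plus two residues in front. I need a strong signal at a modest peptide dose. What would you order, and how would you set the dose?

Order native ovalbumin 325–337 with a C-terminal amide. It begins at P-4, four residues ahead of the core, and is fully active with your cells.

Your proposed peptide would be a false economy. Dropping 325 and 326 makes it about sevenfold less potent, so you would use much more material. It also lowers the highest attainable IL-2 signal by about a third, narrowing your screening window at any saturating dose. Filling those positions with glycines recovers the top signal but still leaves you three- to fourfold short on potency. The native residues may help the peptide stay bound, though that is only a possible explanation.

Ask the supplier for no substitutions. Keep valine 327, even though it anchors the overlapping 327–335 register, and keep the 329–337 core as it is, since supposedly better anchors can sharply weaken the DO11.10 response.

When the batch arrives, run a dilution series in your plate format and locate the plateau. Then screen with 325–337 at a dose just below saturation.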